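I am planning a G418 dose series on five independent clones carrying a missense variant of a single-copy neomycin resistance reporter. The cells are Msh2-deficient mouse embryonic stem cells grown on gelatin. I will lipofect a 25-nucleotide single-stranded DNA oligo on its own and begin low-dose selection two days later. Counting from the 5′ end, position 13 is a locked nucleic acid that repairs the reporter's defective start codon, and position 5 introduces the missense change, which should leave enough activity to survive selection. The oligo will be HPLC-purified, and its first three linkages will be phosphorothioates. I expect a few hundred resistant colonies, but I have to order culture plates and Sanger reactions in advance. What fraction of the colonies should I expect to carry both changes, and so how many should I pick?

The tempting estimate is nearly all of them, since the changes are only eight bases apart on one molecule. But selection requires only position 13, so the question is whether position 5 reaches the chromosome with it.

Mismatch repair could remove the unprotected mismatch, but Msh2 deficiency disposes of that. Selection could eliminate the variant, but its expected residual activity and your low dose make that a minor concern. Truncated synthesis products would lack the 5′ end, but HPLC should remove most of those missing five or more bases.

Trimming inside the cell is harder to dismiss. The oligo is thought to anneal at a replication fork and be incorporated much like an Okazaki fragment, whose 5′ end is normally removed before ligation. Position 5 has just four paired bases on its 5′ side, so that end could readily fray or be displaced into a flap. Cutting it off would discard the missense change while leaving the start codon repair intact.

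Would the phosphorothioates prevent this? They slow exonucleases, but join only nucleotides 1 to 4. A flap endonuclease could cut the ordinary linkages beyond them, and the locked base cannot be assumed to protect a position eight bases away. A healthy colony count would therefore say little about how many carry your variant.

I would expect a small minority to carry both changes and would budget for about 5%. I am fairly confident that it will be a minority, but the figure is a judgment and could be off severalfold. At that rate, 96 colonies give 96 × 0.05 = 4.8 clones on average, leaving a substantial chance of falling short. Twice as many give 192 × 0.05 = 9.6, a reasonable margin.

Pick 192 colonies into two 96-well plates, order replica plates, and budget 192 Sanger reads spanning both sites, plus confirmation reads. Sequence one plate first and stop if it yields five clean clones. Split the cells into separate dishes immediately after lipofection and take your five from different dishes, so that they cannot be siblings.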